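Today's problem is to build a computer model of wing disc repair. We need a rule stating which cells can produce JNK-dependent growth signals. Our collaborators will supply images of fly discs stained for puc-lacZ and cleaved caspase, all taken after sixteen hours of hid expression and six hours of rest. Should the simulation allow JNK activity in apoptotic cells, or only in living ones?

These pictures are made by inducing death, waiting, and freezing one moment, and the timing determines who appears active. Our collaborators' schedule highlights survivors. Cut the induction to six hours, keep the six-hour rest, and dying cells carry the reporter too. Omit that rest and you see little response. A survivors-only rule would therefore build one lab's timetable into our model. So we request the short induction with rest and compare. If the labeled populations differ, we get a time course before writing the rule.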